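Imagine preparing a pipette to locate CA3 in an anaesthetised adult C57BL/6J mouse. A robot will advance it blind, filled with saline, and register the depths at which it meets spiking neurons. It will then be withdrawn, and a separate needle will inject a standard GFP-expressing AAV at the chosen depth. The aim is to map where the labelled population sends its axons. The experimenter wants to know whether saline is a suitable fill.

When does a saline fill cause trouble?

It does so in blind single-cell plasmid electroporation in mouse cortex, where it detects neurons but fails to label them. Complete potassium gluconate internal solution is the default for that job.

Does that problem arise here?

No. The label arrives by viral injection through another needle. The saline pipette electroporates nothing and only has to detect neurons, which it does well.

What should the experimenter do?

The experimenter should fill the pipette with saline, locate the cell layer and inject the AAV at that depth as planned.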